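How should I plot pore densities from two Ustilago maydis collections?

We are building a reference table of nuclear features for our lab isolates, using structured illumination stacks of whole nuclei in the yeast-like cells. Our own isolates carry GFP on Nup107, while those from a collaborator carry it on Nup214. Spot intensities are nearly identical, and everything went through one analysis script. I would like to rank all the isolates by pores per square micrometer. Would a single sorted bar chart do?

That chart might partly rank your tags. The nucleoporin you label can shift counts reproducibly, and neither equal intensity nor choosing a subcomplex partner guarantees agreement. Put one marker in every isolate you want to rank. Include a reference isolate with that marker in each experiment, score the same cell cycle stage, and divide each density by the reference's mean for that experiment. Rank the replicated ratios. Any second marker needs its own baseline. Support for this comes from fission yeast alone, so check your fungus by repeatedly imaging both tagged versions of the reference together.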